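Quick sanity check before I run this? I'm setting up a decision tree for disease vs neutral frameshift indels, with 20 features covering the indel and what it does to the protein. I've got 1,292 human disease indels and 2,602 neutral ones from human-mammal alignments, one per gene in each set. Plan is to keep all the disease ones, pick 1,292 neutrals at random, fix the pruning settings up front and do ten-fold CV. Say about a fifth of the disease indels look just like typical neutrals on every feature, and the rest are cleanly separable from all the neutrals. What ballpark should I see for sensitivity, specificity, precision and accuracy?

The balanced set contains 1,292 indels of each class. Under the stated assumption, about 1,034 disease indels are cleanly separable, while about 258 sit among the neutrals. A tree should isolate the first group easily. In the remaining feature space, neutrals outnumber disease indels by about five to one, so the leaves there should predict neutral. The hidden disease indels then become false negatives, and almost all neutrals are called correctly.

One possible concern is that discarding half the neutrals makes the result depend on the draw. To matter, a different subset would have to move the boundary substantially or reverse the majority in the mixed region. Neither is likely. The separable disease indels are distinct from all the neutrals, so any subset gives much the same boundary, and a random sample of 1,292 represents typical neutrals well enough to preserve their large majority. Variation between draws should be roughly a percentage point or less.

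The tree could also carve out small leaves where hidden disease indels happen to cluster in the training folds. These would produce some false positives on held-out data, with a few chance true positives. A fully grown tree could lose well over ten points of specificity this way, but ordinary pruning should remove most such splits, since they carry no real signal.

The expected result is therefore about 80% sensitivity, close to 100% specificity, close to 100% precision and about 90% accuracy, corresponding to roughly 1,034 true positives, 258 false negatives, 1,292 true negatives and very few false positives. Residual overfitting may leave specificity and precision in the high nineties and accuracy slightly below 90%. The precision and accuracy apply to the 50:50 class mix being tested, and the plan is sound to run as described.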